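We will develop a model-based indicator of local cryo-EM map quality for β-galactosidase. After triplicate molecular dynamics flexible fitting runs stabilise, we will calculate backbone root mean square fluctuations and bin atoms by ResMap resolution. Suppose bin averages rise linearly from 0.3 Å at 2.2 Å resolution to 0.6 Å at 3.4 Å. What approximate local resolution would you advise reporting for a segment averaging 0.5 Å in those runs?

It helps to picture what your segment experiences during the simulation. Thermal motion keeps jostling it, while its bonds, its neighbours and the map potential pull it back. Sharp density gives it a steep, narrow well, and blurred density gives it a shallower one in which it wanders further. Because you measure after the fits stabilise, it should be fluctuating around a settled position, with little of the initial fitting movement left to inflate the value.

You might worry that these fluctuations only report how tightly the artificial forces hold the segment, and say little about its natural flexibility. That would matter if you were claiming to measure motion in solution. Here, though, the dependence on the map is what makes the indicator work. Whether the density was blurred by real motion or by imperfect particle alignment, it holds the atoms less tightly and has poorer local resolution. Changing the coupling strength, temperature or sharpening would change the calibration, but your segment comes from the same runs, so those conditions match.

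The segment also feels its own packing and any secondary structure restraints, so a buried helix and an exposed loop could fluctuate differently in equally good density. Bin averages hide that scatter. On your slope, a departure of 0.05 Å in fluctuation shifts the estimate by 0.2 Å. That is a reason to avoid fine precision, but nothing you describe suggests an unusual segment or a correction in either direction, and 0.5 Å is comfortably within your calibrated range.

Your line rises by 4 Å in resolution per ångström of fluctuation, giving 2.2 + 4 × (0.5 − 0.3) = 3.0 Å. I would report a local resolution of approximately 3.0 Å, described as a fluctuation-based estimate calibrated against ResMap for this map and protocol, with uncertainty taken from the scatter of individual segments around the line.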